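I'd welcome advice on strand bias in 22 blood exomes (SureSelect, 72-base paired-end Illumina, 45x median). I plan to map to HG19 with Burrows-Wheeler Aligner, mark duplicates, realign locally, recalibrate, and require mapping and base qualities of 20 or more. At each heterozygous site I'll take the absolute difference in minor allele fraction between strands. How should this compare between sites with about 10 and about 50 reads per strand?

At a true heterozygous site, each strand samples two alleles at close to 50:50, so the two fractions will differ by chance even without any strand bias. Define the minor allele once per site, using both strands together. With n independent reads per strand, each fraction has a variance of about 0.25/n, and their difference has a standard deviation of the square root of 0.5/n. That is about 0.22 at 10 reads and 0.10 at 50. The mean absolute difference is roughly 0.8 times that.

Your processing reduces mapping and base-calling artefacts, but it cannot remove this sampling noise. A difference of 0.3 or more will occur at roughly a quarter of the shallow sites and fewer than 1% of the deep ones. To identify real bias, compare each site with its depth-matched expectation, or apply Fisher's exact test to the allele-by-strand counts.

Expect the difference to average about 0.18 at 10 reads per strand and 0.08 at 50, making it a little over twice as large at shallow sites from sampling alone.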